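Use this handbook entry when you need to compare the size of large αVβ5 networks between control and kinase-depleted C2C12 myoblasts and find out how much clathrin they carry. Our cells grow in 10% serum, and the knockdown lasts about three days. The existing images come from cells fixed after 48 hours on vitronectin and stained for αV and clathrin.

A quick reading would suggest that neither group can build networks, although vitronectin simply needs about ten days. Fibrillar collagen I needs one to three.

1. Mix eight volumes of rat-tail collagen I (3–4 mg/mL) with one each of 10× DMEM and 10× reconstitution buffer on ice, which delays gelling. Aim for 26 mM bicarbonate, 20 mM HEPES and pH 7.4.
2. Spin at 9,000 g for 3 minutes at 4 °C, then spread very thinly on cold coverslips, because TIRF reaches only 100–200 nm.
3. Allow 5 minutes on ice and 30 minutes at 37 °C in 5% CO₂ to form fibrils. Dilute acidic coatings may behave differently.
4. Seed while wet and fix at 48–72 hours, within the knockdown window.
5. Outline connected regions containing αV and stonin1 without paxillin, because integrin alone includes focal adhesions.
6. Divide clathrin-positive area inside that outline by total network area. Clathrin cannot define the outline, since it may cover only a fifth.
7. Pilot both coatings at 24, 48 and 72 hours, scoring cells with networks, because collagen's advantage remains unquantified.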